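A control that drives a response towards its limit leaves a treatment little to add.

Electrophysiologists use metal-binding chelators to remove stray zinc from their solutions. In cultured cells, these additives themselves make the proton channel Hv1 open more readily. Albumin, a true activator, then seems inert, probably because both favour the same state of the channel.

RNA researchers compare candidate sequences with a supposedly neutral one to find those that discourage splicing at a given site. When the reference happens to contain a suppressing motif, good candidates look ordinary. In each case, the baseline already includes the desired change.

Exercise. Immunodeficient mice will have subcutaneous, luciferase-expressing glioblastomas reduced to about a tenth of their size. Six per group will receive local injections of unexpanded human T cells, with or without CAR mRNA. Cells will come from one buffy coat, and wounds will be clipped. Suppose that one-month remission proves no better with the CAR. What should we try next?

Solution. The comparison assumes that the reference treatment achieves little. If it achieves a lot, a small difference says little about potency. Mock cells stand where the chelator and reference sequence stood, and the CAR's benefit is what gets hidden. Redesigning the receptor could waste months.

On limited evidence, unexpanded mock cells clear about 80–100% of these remnants, perhaps because they recognise foreign tissue or greatly outnumber it. Adding mice is impractical: distinguishing 95% from 85% takes about 140 per arm.

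A chelator can be omitted, but a CAR needs its T cell, so use timing instead. With two doses of cells expanded for about five days, CAR activity appears during days 2–8, before control regressions begin. Try that regimen, and confirm the timing for your donor. Image after surgery and every second day, and make early change in log bioluminescence against same-donor mock cells the primary endpoint.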